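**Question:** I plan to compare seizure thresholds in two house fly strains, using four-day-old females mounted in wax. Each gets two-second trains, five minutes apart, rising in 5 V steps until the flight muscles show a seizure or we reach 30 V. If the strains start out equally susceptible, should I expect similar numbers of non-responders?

**Best answer:** Not necessarily. Your strongest stimuli reach only animals that have already had several, and a repeated challenge often does less than a new one. In people, successive mood-inducing clips keep shifting mood yet sway choices less and less, for unknown reasons.

If your early trains blunt the later ones more in one strain, that strain will look falsely resistant. In Drosophila, subthreshold trains can apparently do this despite five-minute rests, so non-responders needn't have high thresholds. In house flies it's only a suspicion, but you can check. Randomly split each strain between your ladder and one starting comfortably above the typical responder's threshold, with the same ceiling. Compare the fractions seizing under each. A strain gap confined to the low start would point to stimulation history.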